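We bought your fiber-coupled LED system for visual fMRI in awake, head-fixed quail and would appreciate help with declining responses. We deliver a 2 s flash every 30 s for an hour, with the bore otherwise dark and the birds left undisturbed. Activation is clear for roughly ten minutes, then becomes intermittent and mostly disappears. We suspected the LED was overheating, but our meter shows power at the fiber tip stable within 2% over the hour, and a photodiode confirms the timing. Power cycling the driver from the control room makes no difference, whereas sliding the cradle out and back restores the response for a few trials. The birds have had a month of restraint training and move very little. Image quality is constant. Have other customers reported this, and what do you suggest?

The quail are most likely falling asleep. Your checks clear the LED, and moving the cradle probably wakes them. I can't speak to other customers' reports, but drowsiness is a familiar problem in well-habituated animals.

To confirm, watch the stimulated eye with an MR-compatible infrared camera. When responses fade, play a brief sound without moving the cradle. Eye opening and a restored response would point strongly to sleep.

To keep them attentive, try a sip of water with each flash after ethically approved overnight water restriction. This is a pigeon technique, so set amounts with your vet and confirm that your quail stay alert with little head motion. Responses will include reward activity, so log jaw movements and focus on the primary visual entopallium.

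We also suggest dim, steady background light, runs of five to eight minutes with gentle arousal between them, and intervals jittered from 20 to 40 s. Scan during the birds' daytime and model eyes-closed trials separately.

If responses fade in alert birds, vary the flicker rate to counter habituation, and check that the fiber stays aimed at the eye.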